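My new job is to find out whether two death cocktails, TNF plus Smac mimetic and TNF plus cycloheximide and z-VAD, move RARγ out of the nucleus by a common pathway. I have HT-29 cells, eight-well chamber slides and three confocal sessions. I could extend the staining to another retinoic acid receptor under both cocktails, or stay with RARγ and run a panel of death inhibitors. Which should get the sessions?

The idea of a common pathway rests on two lethal treatments putting one protein in the same place. Yet a protein can get there because something acts on it in particular, or as part of a wider release. Blocking the movement doesn't tell me which, because a drug that halts death could also prevent any general escape that goes with it.

If an inhibitor kept RARγ nuclear, then, I'd be tempted to call its target a regulator of RARγ, with no evidence of specificity. And these cocktails are known to differ. With TNF and Smac mimetic, RARγ leaves and RARα remains. With TNF, cycloheximide and z-VAD, both leave, and the reason is unknown. That evidence is mostly representative images from different cell types, so I need to see it side by side in mine.

The second receptor gets the sessions, and it will be RARα, which has a similar size and resting location. A histone wouldn't do, as it could stay behind even in a leaky nucleus. Each session will be one independent replicate, with both receptors stained in untreated cells and under each cocktail, at two hours and at a later time before rupture. I'll subtract background, calculate cytoplasmic over total signal, and confirm by fractionation. Only a cocktail that moves RARγ and spares RARα goes on to single ingredients and then inhibitors.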